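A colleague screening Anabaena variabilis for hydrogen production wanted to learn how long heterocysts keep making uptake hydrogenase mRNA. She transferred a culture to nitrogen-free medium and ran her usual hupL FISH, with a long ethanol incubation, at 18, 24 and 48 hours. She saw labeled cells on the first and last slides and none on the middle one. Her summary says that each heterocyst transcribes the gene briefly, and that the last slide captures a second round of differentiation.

Neither conclusion follows yet. The same pattern can arise with continuous transcription, because heterocysts can become undetectable by FISH as their envelopes finish forming and then label again with age. The bright cells at 48 hours could be mature.

The most useful step is to rescore the existing images with the probe channel hidden. She should call weakly pigmented cells mature if brightfield shows a thick envelope, and proheterocysts if it does not. She can then reveal the signal and divide labeled cells by total cells within each class and harvest, judging positives against unprobed cells of the same stage. Labeled mature cells would rule out new differentiation as the whole explanation.

Next, she should hybridize a ribosomal RNA probe to the 24-hour material and assay hupL independently. Heterocysts that fail that control cannot demonstrate a shutdown. A repeat should retain the last harvest and add several between 24 and 48 hours.

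Changing permeability is an inferred explanation, and the timing needs checking in her strain. Recovered cells may not typify all mature heterocysts.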